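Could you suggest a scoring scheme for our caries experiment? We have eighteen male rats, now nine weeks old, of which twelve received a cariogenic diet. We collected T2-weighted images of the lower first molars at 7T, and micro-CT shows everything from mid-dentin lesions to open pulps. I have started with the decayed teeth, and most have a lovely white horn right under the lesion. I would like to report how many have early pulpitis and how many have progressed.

Open your sound controls first, and expect the same white horns in nearly all of them. Use their extent as your normal reference, then score consecutive slices in three categories. Brightness limited to the horn is indistinguishable from normal, even beneath decay. Brightness reaching further across the coronal pulp suggests spreading inflammation, although its peak may be no higher. A focal dark area at an exposure suggests the most severe inflammation. These categories have no established diagnostic accuracy, so verify them with CD43 and CD68 staining. Your early pulpitis count must come from those sections.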